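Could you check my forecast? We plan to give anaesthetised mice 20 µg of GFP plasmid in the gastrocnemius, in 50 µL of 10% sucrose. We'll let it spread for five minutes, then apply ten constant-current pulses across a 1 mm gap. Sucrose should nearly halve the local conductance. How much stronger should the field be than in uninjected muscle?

Your forecast uses the size of a disturbance at its start to describe conditions some time later. Where something is working to close a gap, that overstates what remains. Immunologists meet this when a strong T cell receptor outperforms a weak one at four hours, yet the two look alike next morning because the weaker response has caught up.

Your gap is between injected and untouched muscle, and it probably closes as ions diffuse in and the bolus disperses. At fixed current, field varies roughly inversely with conductance. In mouse hindlimb, expect about 1.8 times the baseline field straight after injection, 1.35 times at one minute, and no gain at five. It may even be slightly weaker by then, though that is less certain.

So the spreading period forfeits the advantage, and its first minute alone costs about half your expression. Have the stimulator armed beforehand, allowing twice the baseline voltage, and mount the electrodes on the injection needle if possible. Fire as soon as the bolus is in, recording current and voltage to confirm that conductance is still low.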